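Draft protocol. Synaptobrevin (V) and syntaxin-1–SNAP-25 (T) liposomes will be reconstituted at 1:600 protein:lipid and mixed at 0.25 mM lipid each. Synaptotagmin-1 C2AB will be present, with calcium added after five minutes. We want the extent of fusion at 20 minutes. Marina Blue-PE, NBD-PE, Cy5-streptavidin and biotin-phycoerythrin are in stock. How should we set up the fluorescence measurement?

Comments. You have two unlike partners and must distribute reporters between them, a decision usually made once and inherited by every repeat. Its effect then never appears in the scatter, and the result looks firmer than it is. Lifespan research has this trouble: one cohort can convincingly attribute a benefit to slower aging while another does not, probably because fitted parameters trade off as husbandry shifts the deaths.

Your equivalent of the single cohort would be a single labeling orientation. With C2AB, both lipid and content signals can be strong when V carries the dyes and Cy5-streptavidin, and much weaker in reverse. You could report vigorous or feeble fusion according to an arbitrary decision, and neither need be right.

1. Prepare V and T each in two versions, one with 1.5 mol% of each lipid dye plus Cy5-streptavidin, and one with biotin-phycoerythrin. Load content probes at 4 µM.
2. Check that the versions match in size, lipid concentration and protein incorporation.
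3. Run both complementary pairings across independent preparations, with 5 µM unlabeled streptavidin outside, omitting it for the content signal's detergent calibration.
4. Report each orientation. If they disagree beyond preparation variability, give neither value, nor their average, as the extent of fusion.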